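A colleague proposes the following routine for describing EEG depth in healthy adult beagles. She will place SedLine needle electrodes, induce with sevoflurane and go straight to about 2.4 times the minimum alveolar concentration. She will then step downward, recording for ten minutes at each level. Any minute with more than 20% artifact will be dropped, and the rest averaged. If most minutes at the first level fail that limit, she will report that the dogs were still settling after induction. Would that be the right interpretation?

That result would not establish restlessness, and the exclusion rule needs changing. In beagles, SedLine can count heavily suppressed EEG as artifact while muscle activity is low. Near your starting dose, artifact can average far above your limit, though it varies widely. The rejected minutes could be the deepest in the experiment, leaving an average that makes the dogs look lighter than they are.

Do not attribute the flags to depth alone, either. Such readings occur with early high doses and low blood pressure. Background noise dominating a vanishing signal is one possible explanation, and contact problems or interference that fade with time are another.

I recommend these revisions.

First, retain every minute initially, with its raw waveform, suppression ratio and muscle activity. Note blood pressure, elapsed time and any handling of the leads.

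Second, label flat and continuous passages from the waveform. Compare their artifact values dog by dog, using only passages with quiet muscles and undisturbed electrodes. Look for repeated transitions, since a single decline over your descending schedule would mix depth with time.

Third, act on the pattern. If artifact goes up each time the EEG flattens and down each time activity resumes, your limit will remove deep periods. If both kinds of passage read high, investigate the electrodes and nearby equipment. If both read low, suppression is not being flagged.

Fourth, assess depth from waveform, suppression ratio and muscle activity together, including in minutes that pass your limit. A low artifact value can accompany heavy suppression.

Finally, rewrite the rule for the deep levels. Drop minutes with confirmed electrode faults, or with movement, high muscle activity and an unsuppressed waveform. Keep minutes that show true suppression with quiet muscles, even when they exceed 20%.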